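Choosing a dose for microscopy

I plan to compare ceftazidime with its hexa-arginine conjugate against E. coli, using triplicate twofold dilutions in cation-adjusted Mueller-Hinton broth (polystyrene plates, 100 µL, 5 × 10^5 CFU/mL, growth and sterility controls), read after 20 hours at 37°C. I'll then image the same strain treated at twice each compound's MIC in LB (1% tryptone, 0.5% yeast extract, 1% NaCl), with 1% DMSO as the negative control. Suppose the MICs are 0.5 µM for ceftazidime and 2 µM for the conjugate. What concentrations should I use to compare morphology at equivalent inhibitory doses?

Doubling the MICs gives 1 µM ceftazidime and 4 µM conjugate. However, those MICs describe Mueller-Hinton broth, while the imaging takes place in LB. The doses remain equivalent only if changing medium shifts both potencies by the same factor.

That cancellation is doubtful. Ceftazidime enters through porins, and its MIC is usually similar across rich broths. A hexa-arginine conjugate probably depends partly on electrostatic binding to lipopolysaccharide. LB contains about 170 mM NaCl, which screens that attraction, but it also lacks the added calcium and magnesium that stabilise the outer membrane and compete with cationic peptides. Mueller-Hinton has substantial salt of its own, so the net direction is uncertain. Even a twofold loss of potency would leave 4 µM at the MIC, while a twofold gain would make it four times the MIC. Such shifts are plausible for cationic peptides, and they matter because ceftazidime-type morphology changes with dose, from filamentation towards lysis. A dose mismatch could therefore resemble a different mechanism.

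Adsorption to polystyrene is a second unequal error. At low micromolar concentrations, it could inflate the conjugate's MIC while barely affecting ceftazidime, and the loss would not carry over to a different imaging vessel.

The values of 1 and 4 µM therefore cannot be assumed equivalent in LB. Both MICs should be remeasured in that LB, matching the imaging inoculum, DMSO content and preferably low-binding plasticware, and each compound used at twice its new value. Alternatively, 1 and 4 µM are appropriate if treatment stays in cation-adjusted Mueller-Hinton under the original assay conditions.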